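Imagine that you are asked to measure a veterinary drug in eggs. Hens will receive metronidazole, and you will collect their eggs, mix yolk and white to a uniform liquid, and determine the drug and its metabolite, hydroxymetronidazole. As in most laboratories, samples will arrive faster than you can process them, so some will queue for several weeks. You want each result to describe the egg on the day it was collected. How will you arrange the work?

Most of you would reach for the fridge door. But leave that homogenate at four degrees for a month and, typically, more than half the metronidazole is gone, along with three quarters or so of the metabolite. Leave it three months and you have hardly any of either. An egg that began with a few easily measured micrograms per kilogram can test negative within the first month.

Why? It could be reactions in the egg, or it could be microbes that got in during mixing. Neither idea has been proved, and you don't need the answer to act. Freeze the homogenate right away at minus twenty, and do your analysis within a month. Both compounds stay put for that long.

Now, what if someone hands you tubes that have been chilled for weeks? Your internal standard won't save you, since it wasn't there when the loss occurred, and neither will an average correction. Freeze the tubes and write down their history. Then report every positive as "at least this much" and every negative as "inconclusive".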